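When an inhibitor changes a signal, how much of the change belongs to its target? DAPT blocks Notch signalling, but in endothelial cells it can also, for unknown reasons, reduce calcium entry triggered through the channel Piezo1. A calcium-dependent response may then shrink, and Notch gets undue credit. One readout has pooled two drug actions.

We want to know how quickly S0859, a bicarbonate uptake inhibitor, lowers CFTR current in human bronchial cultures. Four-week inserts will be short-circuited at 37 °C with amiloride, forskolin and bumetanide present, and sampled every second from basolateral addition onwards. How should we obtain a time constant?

Short-circuit current also pools whatever a drug does, although here the extra action opposes the intended one. S0859 evokes a small, transient rise that survives CFTR block and is inhibited by CaCCinh-A01, so calcium-activated chloride channels probably carry it. Fitting from addition tends to understate early inhibition and invent a delay. Use this procedure, which is not yet validated for kinetics.

1. Add S0859 to matched inserts pretreated with CFTRinh-172. Note how long the rise lasts and where current settles.
2. Fit test traces only after that interval.
3. To fit earlier, use the lowest apical CaCCinh-A01 dose that removes the rise, provided it spares CFTR current.
4. Alternatively, subtract the baseline-corrected blocked trace, but only if it returns to baseline. In some preparations it falls further, and subtraction would erase real inhibition.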